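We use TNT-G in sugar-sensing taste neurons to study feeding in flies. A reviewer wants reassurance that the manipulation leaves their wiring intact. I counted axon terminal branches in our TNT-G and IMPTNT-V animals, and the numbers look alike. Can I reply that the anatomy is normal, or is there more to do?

Your only reference is IMPTNT-V, which may retain some activity and can itself shift branching slightly. Matching counts could therefore mean that both groups are mildly abnormal. This concern rests on a single interneuron type, so check your taste neurons directly.

Raise flies carrying just the driver and reporter beside both toxin genotypes, on one background. Compare each toxin group with those flies, then with each other, giving confidence intervals. Tell the reviewer that branching is preserved only if the intervals against reporter-only flies exclude changes big enough to matter.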